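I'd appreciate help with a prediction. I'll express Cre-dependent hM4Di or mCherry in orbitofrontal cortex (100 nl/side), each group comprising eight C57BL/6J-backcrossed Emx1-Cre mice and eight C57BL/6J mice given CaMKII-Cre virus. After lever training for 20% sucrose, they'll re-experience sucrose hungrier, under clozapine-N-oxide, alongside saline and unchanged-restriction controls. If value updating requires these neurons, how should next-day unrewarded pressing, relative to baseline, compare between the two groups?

I start with what the mice have to learn. Tasting sucrose while hungrier lets them assign it a higher value, and the unrewarded test asks whether they use that stored value without tasting it again. If orbitofrontal excitatory neurons are needed for the update, inhibiting them during re-exposure should leave the old value in place.

I wonder first about pooling the two kinds of mice, since they might differ in learning, licking or pressing. But the Emx1-Cre line is backcrossed to C57BL/6J, both groups contain the same eight-plus-eight mix, and each animal is compared with its own baseline. A strain difference in response rate therefore shouldn't create a group effect. To hide one, inhibition would have to fail or act very differently in one subset, which seems unlikely when both strategies target largely overlapping excitatory neurons at the same injection site.

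Could hunger itself raise pressing in everyone? It may add some general vigour, but that would be shared across groups, and food-directed pressing depends substantially on having experienced the food in the new state. I also consider whether clozapine-N-oxide could simply suppress behaviour. Its acute effects should have worn off by the next day, and the mCherry and saline controls address off-target effects. Comparable licking during re-exposure would confirm that inhibited mice sampled the sucrose properly.

So, assuming testing under the increased restriction, I expect mCherry mice given clozapine-N-oxide to press more, relative to baseline, than hM4Di mice given the drug. The hM4Di mice should show little or no upward shift, resembling the unchanged-restriction controls, while hungrier saline-treated mice should show the increase with either construct. Because unrewarded testing itself lowers pressing, the values need not fall exactly above and at 100% of baseline, but that ordering should hold in both strains.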